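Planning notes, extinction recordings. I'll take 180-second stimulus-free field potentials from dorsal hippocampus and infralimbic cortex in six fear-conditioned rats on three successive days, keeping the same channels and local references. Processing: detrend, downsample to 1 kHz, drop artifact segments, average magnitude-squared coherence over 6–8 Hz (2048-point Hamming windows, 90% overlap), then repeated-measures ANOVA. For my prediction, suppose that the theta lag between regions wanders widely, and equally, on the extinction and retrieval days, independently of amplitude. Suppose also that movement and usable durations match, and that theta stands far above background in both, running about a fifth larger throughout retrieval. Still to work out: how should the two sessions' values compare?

Magnitude-squared coherence is the squared magnitude of the averaged cross-spectrum divided by the product of the two averaged power spectra. Amplitude enters that calculation, so could the larger retrieval theta raise coherence without any improvement in phase alignment?

A uniform increase cancels. If both signals grow by a factor of 1.2, the numerator and denominator each grow by 1.2 to the fourth power. The same cancellation holds if only one region grows, or if the fifth refers to power.

For amplitude to matter, something more is needed. One route is signal-to-noise ratio, since stronger theta is less diluted by unrelated background. Here theta is already far above background on both days, leaving very little to gain. Another is weighting, since high-amplitude windows count more and could raise coherence if they also had especially consistent lags. Here the lag varies independently of amplitude, and the increase applies throughout the session, so the relative weighting of windows stays the same.

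That leaves the consistency of the lag across windows as the deciding factor. Wide wandering makes the cross-spectra point in different directions and partly cancel when averaged. Equal wandering produces equal cancellation on both days.

Estimation bias should also match. Each window spans about two seconds, giving just under 90 non-overlapping windows before artifact removal. Overlap adds some information, though far less than the raw window count suggests. The chance floor is of the order of 0.01, and with equal usable durations it is shared between sessions. Channels, references and movement are matched too.

The prediction is therefore low and essentially equal 6–8 Hz coherence on the extinction and retrieval days. Individual rats will differ through sampling noise, but I expect no systematic difference between those two sessions, despite the larger theta at retrieval.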